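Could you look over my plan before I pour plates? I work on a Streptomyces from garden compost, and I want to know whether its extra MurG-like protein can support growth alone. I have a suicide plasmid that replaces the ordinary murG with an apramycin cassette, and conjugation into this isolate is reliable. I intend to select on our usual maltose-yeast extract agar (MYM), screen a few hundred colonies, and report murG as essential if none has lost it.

Add selection on high-sucrose L-phase medium (LPMA) before drawing that conclusion. In Kitasatospora viridifaciens, MYM supports an established murG mutant yet can fail to recover a new one, despite a working backup enzyme. Screening more MYM colonies would not exclude that problem.

Make LPMA from 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar, adding 25 mM magnesium chloride and 5% horse serum after autoclaving. Mate at 30°C, overlay at about 20 hours with apramycin (50 µg/mL) and nalidixic acid, and wait one to two weeks.

Above all, stay on LPMA while restreaking and screening for backbone loss, since murG disappears at the second crossover. Confirm its complete absence by sensitive PCR. Then transfer independent mutants promptly to MYM, before wall-free variants are selected, and compare hyphae, sporulation and low-dose penicillin sensitivity with the parent.

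The evidence comes from one species, and your homolog may not substitute. Check by running both media side by side, with a dispensable gene deletion as a delivery control.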